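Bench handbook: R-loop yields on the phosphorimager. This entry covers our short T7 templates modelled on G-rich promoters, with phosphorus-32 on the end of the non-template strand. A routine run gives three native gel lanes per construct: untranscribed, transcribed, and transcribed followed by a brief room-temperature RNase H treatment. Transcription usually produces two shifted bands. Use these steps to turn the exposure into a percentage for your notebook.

1. Divide both shifted bands' combined counts by total counts in the undigested lane, then multiply by 100. Subtracting the digested lane can miss R-loops protected by G-quadruplexes, especially short-looped ones.
2. Verify identity by replacing GTP with analogues plus GMP. ITP weakens hybrids and should eliminate both bands, while 7-deaza-GTP should eliminate only the upper.
3. Load untranscribed, quadruplex-folded DNA, because anything migrating alongside it may lack RNA.
4. Follow digestion over time at 25 and 37 °C, because labs disagree about how much protection occurs.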